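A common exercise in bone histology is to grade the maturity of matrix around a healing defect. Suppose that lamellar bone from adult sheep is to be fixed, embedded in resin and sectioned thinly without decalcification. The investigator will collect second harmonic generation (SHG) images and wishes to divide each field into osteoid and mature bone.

Brightness can invert this classification, since fibril-poor deep osteoid can give more SHG than densely fibrillar bone. Osteoid also extends the signal some 8 µm outside the mineral.

Begin by imaging a few sections with both SHG and backscattered electrons. Register each section to its own mineral image using internal landmarks, as high-energy backscatter does not show the osteoid surface. Look for SHG beyond the mineral edge. Where it appears, the first approach to try is to assign regions from the map, grading matrix as mature bone only after confirming its mineral.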